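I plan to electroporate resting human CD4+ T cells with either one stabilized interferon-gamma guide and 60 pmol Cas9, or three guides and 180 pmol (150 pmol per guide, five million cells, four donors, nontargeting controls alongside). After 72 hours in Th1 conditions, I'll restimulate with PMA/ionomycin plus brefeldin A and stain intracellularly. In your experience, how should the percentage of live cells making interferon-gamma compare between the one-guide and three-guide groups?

A cell needs both alleles disrupted to stop making interferon-gamma. One guide can leave alleles uncut or repaired in frame, whereas three give more chances of a frameshift, plus deletions between sites. You're also tripling the Cas9, which pushes the same way, though you won't be able to separate dose from guide number. Could leftover protein hide the knockout? Hardly, since you're staining cytokine made during restimulation, three days after delivery. Any extra toxicity should show in dose-matched nontargeting controls.

So I'd expect both groups to fall below their donor's control, with the lowest percentage of interferon-gamma-positive cells in the three-guide group. The gap will be small if your single guide is already very efficient.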